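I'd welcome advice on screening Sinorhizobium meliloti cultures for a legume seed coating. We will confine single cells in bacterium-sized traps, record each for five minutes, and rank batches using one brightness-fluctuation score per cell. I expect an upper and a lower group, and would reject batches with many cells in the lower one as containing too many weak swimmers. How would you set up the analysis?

First find out whether your low scorers stay low. E. coli and Salmonella in SU8 traps have quiet spells that make capable swimmers look weak; your species needs that check.

Drop the entry and exit frames, then plot brightness standard deviation over a moving 5-second window, divided by the empty-trap value. Frequent recoveries to the upper level mean the lower group overcounts weak swimmers.

For each batch, tabulate quiet time and continuously quiet cells separately, noting the five-minute duration. Don't reject a batch on the lower group's size until you have inspected those traces.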